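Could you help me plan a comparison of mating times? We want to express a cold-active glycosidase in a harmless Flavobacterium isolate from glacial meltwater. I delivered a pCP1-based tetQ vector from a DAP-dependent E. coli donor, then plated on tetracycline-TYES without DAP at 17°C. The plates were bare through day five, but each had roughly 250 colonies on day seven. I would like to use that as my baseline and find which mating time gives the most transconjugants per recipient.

Your colonies took nearly a week to appear on tetracycline, and nothing shows that they needed the plasmid to do so. In the related F. psychrophilum, this medium can yield hundreds of recipient colonies by days 6–7 even with a plasmid-free donor. Withholding DAP only removes the donor. Your baseline could therefore be entirely background, so settle the selection before varying mating time.

1. Build a gentamicin version of the vector. Put aac(6′)-aph(2″) in place of the tetQ coding sequence, retaining its expression signals.
2. Check that gentamicin suppresses your isolate at the real plating density, starting at 10 µg/mL. Support for this marker comes from one F. psychrophilum strain on one medium, and your isolate may behave differently.
3. Pair each mating with one using the same donor without the plasmid. Keep cell numbers, agar batch and incubation identical. Record the fraction plated, and count viable recipients on TYES lacking antibiotic and DAP.
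4. Inspect both sets daily, and pick while the control is empty. In F. psychrophilum, gentamicin transconjugants take about 3–4 days. If the two sets give similar numbers, the counts tell you nothing about transfer.
5. Restreak randomly chosen candidates on selective agar next to the parent, then extract the plasmid. Residual donor DNA can mislead PCR done straight from the first plate.
6. Calculate frequency as (colonies × fraction confirmed) / (fraction plated × total viable recipients). Now you can compare mating times.

Meanwhile, you may screen the existing plates, although they could hold no transconjugants. Finding none among n random colonies only puts the true fraction below about 3/n, with 95% confidence.

If you must retain tetQ, titrate tetracycline against the control mating at full plating density for the whole incubation. It does work in some Flavobacterium experiments, and a blank control plus confirmed plasmid would justify keeping it.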